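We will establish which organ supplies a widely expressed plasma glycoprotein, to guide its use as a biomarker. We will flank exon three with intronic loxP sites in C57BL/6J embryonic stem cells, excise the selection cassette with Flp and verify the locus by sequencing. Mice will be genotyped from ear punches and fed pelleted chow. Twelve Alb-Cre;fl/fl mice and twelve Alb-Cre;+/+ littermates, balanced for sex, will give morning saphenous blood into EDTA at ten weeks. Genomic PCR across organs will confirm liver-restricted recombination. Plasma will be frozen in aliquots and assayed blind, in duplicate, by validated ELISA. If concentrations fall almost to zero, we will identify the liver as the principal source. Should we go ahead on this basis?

Suppose the protein does almost vanish from plasma, and we list what could have caused it. Cre itself might disturb the liver, but both groups carry Alb-Cre. Deletion in other organs could mislead us, but the genomic PCR addresses that. Incomplete deletion is unlikely to matter, since Alb-Cre has usually acted in nearly all hepatocytes by ten weeks, and it would leave more protein behind anyway. A shortened product might escape the ELISA, but if only the liver made it, the lost signal would still point to the liver.

Now let's write the two genotypes side by side. They differ in whether the liver has lost exon three, but also in whether every cell in the body carries loxP sites in both copies of the gene. An intronic insertion can disrupt splicing or a regulatory element without any recombination. Removing the selection cassette eliminates the commonest cause of such interference, and sequencing confirms that we built what we intended, but neither shows that the floxed allele is expressed normally.

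This matters because the protein is widely expressed. If the floxed allele were badly weakened everywhere, plasma concentrations would collapse whichever organ normally supplied them. Genomic PCR would still show perfectly liver-restricted recombination, because it reports DNA structure rather than expression. Such severe interference is uncommon, but nothing in our comparison would expose it, and it would attach the biomarker to the wrong organ.

We should go ahead with one addition: measure plasma from Cre-negative fl/fl mice, ideally littermates, alongside the two planned groups. If their concentrations resemble those of Alb-Cre;+/+ mice and fall only when Cre is present, we can be quite confident that the liver is the principal source in healthy mice. If they are already very low, we would risk mistaking a defective allele for evidence of liver origin.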